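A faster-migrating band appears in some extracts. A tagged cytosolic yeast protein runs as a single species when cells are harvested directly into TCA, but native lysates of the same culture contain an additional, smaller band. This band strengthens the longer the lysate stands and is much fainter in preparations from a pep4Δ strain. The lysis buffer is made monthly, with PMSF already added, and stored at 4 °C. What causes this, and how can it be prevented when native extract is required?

The smaller band is almost certainly produced after lysis by vacuolar proteases. Breaking the cells releases them, whereas TCA inactivates them immediately. Pep4 activates proteinase B and carboxypeptidase Y, which explains the improvement in pep4Δ. Both are sensitive to PMSF, but PMSF hydrolyzes in water within hours, so the stored buffer has effectively none.

Make the buffer without inhibitors. Keep PMSF at 100 mM in anhydrous isopropanol or ethanol and add it to 1 to 2 mM immediately before lysis. Also add a fresh inhibitor cocktail and 1 to 2 µg/mL pepstatin A, which inhibits Pep4 and is missing from some cocktails. Include 1 mM EDTA if the protein and downstream steps tolerate it. AEBSF is a more stable alternative to PMSF for long procedures.

Harvest in log phase, because protease levels rise as cultures saturate. Buffer at about pH 7.5, bead beat in short bursts with cooling on ice, clear at 4 °C and use the extract promptly. Heat gel samples as soon as SDS buffer is added, since proteinase B can attack proteins as they unfold.

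To confirm the fix, compare old and freshly supplemented buffer after 0, 30 and 60 minutes on ice, alongside a TCA sample. If clipping persists, use a pep4Δ prb1Δ strain and grind the cells under liquid nitrogen. A stubborn cut near the tag may require a shorter linker.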